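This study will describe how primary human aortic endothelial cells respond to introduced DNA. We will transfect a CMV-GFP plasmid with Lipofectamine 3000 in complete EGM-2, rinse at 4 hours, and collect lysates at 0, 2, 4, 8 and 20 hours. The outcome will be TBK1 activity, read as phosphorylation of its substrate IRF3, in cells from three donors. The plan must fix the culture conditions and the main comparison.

Conditions. All wells will be transfected by the ordinary drug-free method and refed with plain complete EGM-2. When the goal is plasmid-encoded protein, these cells benefit from 5 µM MRT67307, added just before the complexes and replenished after the rinse until about 24 hours, which lifts expression four- to fivefold. Our outcome, however, is the activity of TBK1, a kinase that MRT67307 inhibits, and every post-transfection sample falls within that treatment window. The drug would suppress the very signal we intend to measure, whatever the reason for its effect on expression.

Comparison. We will divide phosphorylated IRF3 by total IRF3 in each lysate. At each time point, plasmid-treated wells will be compared with reagent-only wells from the same donor, with the donor as the unit of replication. Untreated wells will provide the baseline.

Inclusion. Faint GFP is expected and will not be grounds for excluding a well, because the question concerns the response to DNA. We will run the full time course without inhibitor and report each donor's curve.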